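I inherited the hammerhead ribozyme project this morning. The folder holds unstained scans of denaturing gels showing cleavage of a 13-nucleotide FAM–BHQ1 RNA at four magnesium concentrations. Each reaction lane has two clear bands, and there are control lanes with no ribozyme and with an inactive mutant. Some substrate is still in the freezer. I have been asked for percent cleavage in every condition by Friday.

What I need first is the brightness per mole of each band. I could estimate quenching from the dye spacing or a cuvette reading, but both assume that BHQ1 still works after electrophoresis. Most of its quenching can vanish in a denaturing gel, leaving the full-length RNA more than half as bright as its fragment. With either estimate, I could count far too much uncut RNA and make a good ribozyme look poor.

The quencher probably gets chemically altered, though I cannot treat that as settled or assume that another probe's ratio fits mine.

So I will run equimolar uncut and completely cut substrate under the original gel conditions and scan it unstained. The background-subtracted ratio of cut to uncut signal gives me f. The old control lanes identify the substrate band, S, and the faster band is product, P. I will report 100 × P/(P + f × S).

Finally, I will compare P + f × S across equally loaded lanes. If it drops as cleavage increases, I have overcorrected or lost RNA.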